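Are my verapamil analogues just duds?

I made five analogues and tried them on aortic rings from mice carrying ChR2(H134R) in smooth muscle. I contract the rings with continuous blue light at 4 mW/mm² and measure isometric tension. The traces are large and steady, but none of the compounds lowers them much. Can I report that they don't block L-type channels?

Not yet. At that brightness, aorta contracts almost fully even under complete L-type block, probably because calcium enters through ChR2 itself. That route is inferred, but you can check the masking directly.

Build two light-response curves spanning 0.01 to 7 mW/mm², one untreated and one in 1 µM nifedipine, allowing seven minutes per point. Find the brightest light at which nifedipine removes at least 95% of tension, then retest your analogues below it on fresh rings. Bright light also alkalinizes these cells, so stay under 0.1 mW/mm² unless you've verified stable intracellular pH.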